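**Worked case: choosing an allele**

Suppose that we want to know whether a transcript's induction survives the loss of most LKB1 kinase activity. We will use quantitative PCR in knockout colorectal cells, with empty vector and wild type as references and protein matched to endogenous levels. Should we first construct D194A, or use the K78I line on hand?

Disabled catalysts often keep working faintly, which misleads when a conclusion requires their complete absence. An isomer-converting enzyme, supposedly filtered away, can probably persist in traces and make a second enzyme seem to accept extra sugars. Similarly, K78I's reported 10% activity probably explains why it restores transcription and anti-PD-1 sensitivity without slowing tumours. Proving kinase independence therefore takes an inactive allele such as D194A.

Our question, however, concerns losing most activity. Whether a tenth remains or none, most is gone.

Use K78I, and compare its induction over empty vector with that of wild type. If they match, report that induction tolerates a large loss of kinase activity.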